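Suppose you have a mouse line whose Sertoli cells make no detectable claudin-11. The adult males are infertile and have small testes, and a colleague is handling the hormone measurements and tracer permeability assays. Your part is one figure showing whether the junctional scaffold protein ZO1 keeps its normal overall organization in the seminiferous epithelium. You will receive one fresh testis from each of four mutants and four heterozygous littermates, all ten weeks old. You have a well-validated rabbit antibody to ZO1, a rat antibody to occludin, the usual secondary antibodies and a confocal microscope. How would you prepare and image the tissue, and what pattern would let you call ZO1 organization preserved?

Begin with the shape you need to see. ZO1 normally runs in a belt around each Sertoli cell near its base, and neighbouring belts form a network parallel to the tubule wall. Each mesh is a few tens of micrometres across. A transverse section about ten micrometres thick contains less than one mesh, so it reduces the network to dots and short arcs. An intact belt and a broken one could look much alike.

The small mutant testes add a difficulty. With fewer germ cells, the tubules narrow and Sertoli cells crowd together. Halving the diameter could roughly double their number per unit of wall, so disconnected patches might merge into a convincing basal band in section. We therefore want to view the wall face on.

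Can the confocal reach it in an intact tubule? The tubule is around two hundred micrometres wide, but the junctions lie only ten to twenty beneath its surface. Scattering should be modest there, and antibodies should cross that distance overnight with detergent, so clearing is unnecessary. Rabbit and rat primaries pose little background problem with cross-adsorbed secondaries, and heterozygous littermates should provide a normal reference. Occludin is a useful companion, but overlap alone proves little, because both proteins could be displaced together.

I would gently tease apart the fresh tubules, fix them briefly in paraformaldehyde, permeabilize them and stain them as whole mounts for ZO1, occludin and DNA. Collect stacks inward from the surface with identical settings, showing a shallow face-on projection and a side view. Call ZO1 preserved if all four mutants show continuous lines joining into closed meshes near the tubule base, as in controls, even if the meshes are smaller. Choose tubules in the DNA channel to avoid favouring attractive staining, and confirm continuity through individual planes, since projection can close gaps. I am confident this will distinguish preserved from disrupted organization, though a normal network would not mean that the barrier seals.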